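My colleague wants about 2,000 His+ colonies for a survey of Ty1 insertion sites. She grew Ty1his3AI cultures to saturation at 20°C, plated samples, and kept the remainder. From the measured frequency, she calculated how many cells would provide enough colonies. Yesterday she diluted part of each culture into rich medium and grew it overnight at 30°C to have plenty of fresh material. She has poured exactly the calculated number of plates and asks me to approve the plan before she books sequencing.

The plan is likely to leave her short, because the frequency she measured no longer describes these cells. Growth at 30°C suppresses new events, but the His+ fraction declines during it, and the decline deepens with more doublings.

She can still use the regrown material as follows.

1. Plate the calculated cell number, plus three and ten times as many on additional plates. These amounts are only practical brackets.
2. Plate dilutions on rich medium too. Divide the His+ titer by the viable titer to obtain the new frequency, f1. The frequency before regrowth is f0.
3. Calculate doublings as g = log2(final viable density / initial viable density), using colony-forming units. Many stationary cells never restart, so the survivors divide more often than the dilution suggests. If she lacks a starting count, she should repeat a small regrowth with counts at both ends.
4. Calculate retention per doubling as w = (f1/f0)^(1/g). For similar regrowths, she will need about 2,000/(f0 × w^g) viable cells.

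For the next collection, I would avoid regrowth altogether.

1. Prepare starters at 30°C, then grow independent cultures from 5,000 cells/mL at 20°C.
2. Choose a clearly exponential endpoint from a pilot curve, such as 10⁷ cells/mL. Waiting for early stationary phase can reduce the apparent rate by a factor of about six.
3. Predict harvest time as lag + g × doubling time, but collect by measured density, keeping doublings matched across cultures.
4. Plate immediately on histidine-free and rich media, and record frequency, phase and doublings. To get more colonies, scale up the volume.

The cause of the loss is not settled, and its size may depend on the strain, so she should measure w for any other background she uses. She should book sequencing once the colonies are in hand.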